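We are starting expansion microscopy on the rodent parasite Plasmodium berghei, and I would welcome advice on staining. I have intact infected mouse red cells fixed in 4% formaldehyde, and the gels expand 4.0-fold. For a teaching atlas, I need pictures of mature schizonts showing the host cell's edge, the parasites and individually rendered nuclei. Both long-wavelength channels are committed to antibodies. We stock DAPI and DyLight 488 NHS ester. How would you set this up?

Your ester may provide those edges if you dilute it in bovine serum albumin (BSA). Leaving BSA out seems sensible because it carries competing amines, but in P. falciparum that yields mostly a map of protein density. Including it reveals the erythrocyte, parasite and nuclear membranes. The evidence is slim and concerns that species, so begin with a pilot.

1. Block one gel, apply your primaries, wash it and cut it in two.
2. Give both halves 10 µg/mL ester with secondaries and DAPI, using 3% BSA/PBS for one and plain PBS for the other. Blocking alone will not produce outlines.
3. Rock them for 2.5 hours at room temperature, protected from light. Wash in PBS with Tween-20 three times, for 10 minutes each, and re-expand in water.
4. Image in 0.2–0.3 µm steps, comparing border contrast in individual planes.

If BSA gives clear nuclear rims, subtract that channel from DAPI and render the thresholded result, checking for fused, divided or hollowed nuclei. State the diluent in your captions, and avoid describing the signal as lipid-specific.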